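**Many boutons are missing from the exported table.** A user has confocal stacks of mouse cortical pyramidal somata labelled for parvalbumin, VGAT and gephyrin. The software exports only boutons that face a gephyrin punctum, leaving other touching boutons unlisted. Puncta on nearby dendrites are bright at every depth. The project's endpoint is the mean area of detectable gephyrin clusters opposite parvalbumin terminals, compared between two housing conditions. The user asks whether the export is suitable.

**Likely cause:** Some touching boutons are bystanders, and perhaps a fifth to a third of real somatic inhibitory synapses lack detectable gephyrin. That proportion differs between labs, so anyone counting synapses should check it with GABA-A receptor staining.

**Assessment:** Such omissions matter when gephyrin stands in for total synapse number. Here the detectable clusters are themselves the objects being measured, and a bouton without one has no area to contribute.

**Action:** Keep the export. Apply identical thresholds to both groups, average cluster areas by cell and animal, and report the result as gephyrin cluster size.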